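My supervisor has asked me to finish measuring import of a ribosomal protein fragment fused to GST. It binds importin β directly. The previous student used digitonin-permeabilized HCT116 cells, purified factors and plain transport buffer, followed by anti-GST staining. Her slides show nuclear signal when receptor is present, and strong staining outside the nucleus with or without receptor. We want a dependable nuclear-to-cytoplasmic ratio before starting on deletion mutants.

Signal that survives washing and needs no receptor makes me suspect cargo adsorbed to residual cytoplasm. Repeating her recipe would carry that into every ratio and understate import.

I will add Triton X-100 to 0.01%. My instinct is to protect the nuclei by substituting 0.1% BSA, but I have no grounds to think so little would block enough. Nor should I presume leakage, since this is about 0.16 mM Triton, below where micelles form. I will test the barrier directly.

The mix gets cargo, importin β1 and NTF2 at 1 µM apiece, Ran at 2 µM, and an energy-regenerating system. After 60 minutes at room temperature, I will wash, fix and measure 30 or more cells per condition.

I cannot predict the gain, because the support is only qualitative. Plain buffer and 1% BSA therefore go alongside, with the same exposure. Duplicate coverslips get PARP antibody without the usual staining detergent, and I need blank nuclei at 0.01% Triton and stained ones at 0.25%. I also need exclusion of a size-matched dextran and no accumulation without receptor or energy. If Triton passes and looks cleanest, it stays. My fallback is 1% BSA.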